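When does a second opinion add nothing? Antibody-based mapping of a protein's binding sites on DNA can miss those near gene starts, possibly because other machinery blocks access. A second survey built on that principle tends to miss the same sites. Methods with a common weakness repeat each other's mistakes.

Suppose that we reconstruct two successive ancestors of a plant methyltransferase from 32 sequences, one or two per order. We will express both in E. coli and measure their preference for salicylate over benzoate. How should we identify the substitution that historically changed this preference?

Any candidate we test will come from one inferred list, so successful tests can all inherit its errors.

| Binding map | Enzyme history |
|---|---|
| Shared capture principle | Shared 32 sequences |
| Repeat survey | Alternative reconstruction |
| Target wrongly dismissed | Substitution wrongly credited |

Sparse sampling can merge later, independent gains of a residue into one ancient change. That residue may switch preference perfectly without having arisen on this branch, even if both ancestral phenotypes are right.

Gather all usable homologs, especially early-branching members of each order and close outgroups. Rebuild the tree and ancestors, relist the substitutions, and count each candidate's origins. Then test the revised candidates in the revised older ancestor. Name a likely historical cause only when placement and effect both hold.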